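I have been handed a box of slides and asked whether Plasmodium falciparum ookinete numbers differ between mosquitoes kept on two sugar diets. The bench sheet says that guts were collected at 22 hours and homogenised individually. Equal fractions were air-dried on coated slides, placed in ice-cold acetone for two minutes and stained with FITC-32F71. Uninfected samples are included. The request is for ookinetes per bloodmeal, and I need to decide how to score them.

I would distrust low counts if these slides had seen paraformaldehyde, because 32F71 apparently misses ookinetes fixed that way. These were fixed in acetone, which preserves its binding on smears, so I can score them as usual. Losing position does not matter for a bloodmeal total.

I will hide the diet labels, check background on the uninfected slides and count fluorescent parasites with ookinete morphology. Then I will divide each count by the fraction of homogenate examined and compare the diets, with one value per mosquito.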